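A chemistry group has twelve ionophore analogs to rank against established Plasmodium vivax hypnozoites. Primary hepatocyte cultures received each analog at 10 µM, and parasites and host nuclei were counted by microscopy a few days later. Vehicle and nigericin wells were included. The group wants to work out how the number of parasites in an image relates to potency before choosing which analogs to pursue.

Let N be the vehicle count, d the fraction of parasites damaged, and q the fraction of those cleared before fixation. Uncleared parasites still stain, so a simple model gives count = N × (1 − dq).

With a fully cleared positive control, inhibition, defined as 100 × (vehicle − test)/(vehicle − positive control), becomes 100dq.

Ranking by inhibition assumes that q is constant. However, clearance appears to depend on host health. Increasing the dose first raises d, then lowers q as toxicity begins, producing a bell-shaped curve. At 10 µM, a low score could mean either small d or small q.

To separate them, restore q by diluting. Retest every analog causing roughly 20% or greater nuclei loss, however many parasites remain. Run about twelve threefold dilutions from 50 µM in duplicate, and determine where nuclei fall by 20%. A sigmoid cannot describe falling q, so plot toxic rebound points without fitting them. Rank analogs on reproducible activity at doses that spare nuclei.

This mechanism is unproven. If rebound occurs without host damage, check precipitation, dispensing and segmentation.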